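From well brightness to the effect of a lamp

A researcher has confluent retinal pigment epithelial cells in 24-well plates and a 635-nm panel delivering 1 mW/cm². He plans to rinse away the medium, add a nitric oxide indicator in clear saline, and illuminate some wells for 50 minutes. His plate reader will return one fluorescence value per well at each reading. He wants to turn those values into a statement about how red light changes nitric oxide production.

Begin with the signal. The indicator DAF-FM accumulates fluorescent product, so background-corrected fluorescence is approximately

F(t) = F(0) + k∫[B(s,t) + L(s,t)]dt,

where k reflects dye loading and detection, B is basal production, L is the change caused by light, and s is the respiratory substrate. Subtracting a dark control removes B, but L still depends on s. A simple light-versus-dark comparison therefore cannot correct for the fuel lost in rinsing. The procedure follows from this.

1. Fix s first. Anticipate a signal roughly 15% above control with pyruvate, level with it without fuel, and roughly 20% below with succinate. Default to Dulbecco's phosphate-buffered saline containing 8 mM sodium pyruvate and 5 µM DAF-FM diacetate at 37°C. Neither glucose nor arginine is an established substitute.

2. Measure L for each fuel, because the mechanism is unproven and the evidence spans only one line, wavelength and probe. Put pyruvate, no substrate and the intended fuel on one plate, each with foil-covered shams. Take the expected sign and sample size from the matching buffer.

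3. Normalize within each buffer and time as 100 × (exposed − sham)/sham. The denominator can shrink severalfold without pyruvate, so show raw values too.

4. Since L also depends on irradiance, hold that constant and vary exposure time. His 50 minutes gives 3 J/cm², near the likely plateau with pyruvate, so try doses on either side.

5. Since F is an integral, estimate rates from slopes. Read at once and then over several hours, allowing for an early dip in the difference and a rebound near 90 minutes.

6. Verify that F reflects nitric oxide, using a scavenger and illuminated dye without cells. If shams are faint and the response is zero or negative, repeat with pyruvate before altering the dose.

The resulting estimate holds for the chosen buffer and leaves the response in complete medium or tissue unknown.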